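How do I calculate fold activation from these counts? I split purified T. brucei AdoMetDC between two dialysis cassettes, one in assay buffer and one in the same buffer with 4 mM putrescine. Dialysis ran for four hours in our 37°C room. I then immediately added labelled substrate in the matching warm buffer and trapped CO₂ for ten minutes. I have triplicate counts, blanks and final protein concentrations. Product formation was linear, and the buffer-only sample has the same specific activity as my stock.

Most people would subtract the blanks and take the ratio of the two specific activities, and that is correct for your samples.

The ratio can mislead when this enzyme first meets putrescine at the start of the reaction. Its response seems to develop slowly, even with millimolar activator, so a brief assay can catch it only partly stimulated. The usual precaution is to keep both samples at 37°C for roughly two hours before supplying substrate, although that duration is a reported working condition and not a proven minimum.

Your dialysis has already done that job. Four warm hours allows time for a small molecule to enter the cassette and then act on the protein, and you kept its concentration unchanged in the reaction. Your control also retained its activity, so decay is not inflating the comparison.

Go ahead with the data you have. For each replicate, subtract the blank, convert counts to moles of CO₂, and divide by ten minutes and the amount of protein. Report the putrescine mean divided by the buffer mean, with its uncertainty, the substrate concentration and the dialysis conditions.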